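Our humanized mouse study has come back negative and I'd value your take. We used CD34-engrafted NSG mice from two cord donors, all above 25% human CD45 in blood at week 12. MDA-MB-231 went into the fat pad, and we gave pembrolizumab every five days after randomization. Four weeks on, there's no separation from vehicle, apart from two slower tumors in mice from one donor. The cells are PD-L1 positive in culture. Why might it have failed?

My best bet is too few functional T cells, since human CD45 at week 12 is often mostly B cells. In order, I'd consider:

- T cells were scarce. Check CD3 in your baseline data, and next time enroll at weeks 16 to 20, randomizing on T cell counts.
- The donors responded poorly. Plot each separately, though two slow tumors could be chance. Screen four or five donors and expand responders.
- Priming or infiltration was weak, as NSG mice have poor human myeloid development and lymph nodes. NSG-SGM3 or NOG-EXL may help.

Start by staining saved tumors for human CD3, CD8, PD-1 and PD-L1, using vehicle tumors because pembrolizumab can mask PD-1. PD-L1 in culture means little without infiltrating T cells. PBMC humanization is a fallback, although graft-versus-host disease limits you to about four weeks.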